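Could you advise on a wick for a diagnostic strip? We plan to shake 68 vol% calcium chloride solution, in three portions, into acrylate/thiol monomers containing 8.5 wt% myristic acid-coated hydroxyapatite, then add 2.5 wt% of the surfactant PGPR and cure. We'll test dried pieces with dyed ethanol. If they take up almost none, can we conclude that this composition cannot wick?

Poor wetting is the usual suspect, but ethanol wets such polymers readily. I'm more interested in your having two stabilizers for one interface, with the second arriving after it is all occupied. A latecomer may achieve little if it can't get past the first.

Here particles coat the droplets, and a small final dose of PGPR can leave the pores closed, probably because too little penetrates those shells. You might reject a workable composition because of how it was assembled.

Dilute the PGPR in an equal mass of your thiol, taken from the recipe, and add it just before the third water portion, which probably gives it fresh interface. Don't premix it with the particles, since that can prevent a stable emulsion. Keep shaking, as a centrifugal mixer may fail here. Results differ between labs, so make early, intermediate and final additions at equal dose, and look for windows between pores by electron microscopy before ruling the composition out.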